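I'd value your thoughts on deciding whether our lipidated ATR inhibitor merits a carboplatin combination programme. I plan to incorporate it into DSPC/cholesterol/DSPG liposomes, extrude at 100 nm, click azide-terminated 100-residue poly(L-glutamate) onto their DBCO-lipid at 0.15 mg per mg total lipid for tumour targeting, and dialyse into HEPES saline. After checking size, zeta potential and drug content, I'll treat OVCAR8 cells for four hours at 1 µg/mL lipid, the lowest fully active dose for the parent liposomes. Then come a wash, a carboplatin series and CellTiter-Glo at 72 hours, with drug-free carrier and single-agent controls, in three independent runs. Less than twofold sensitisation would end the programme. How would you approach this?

Ending the programme on a negative result requires confidence that ATR was actually inhibited. Drug loss during coupling or dialysis should be caught by the content assay, and aggregation by sizing. Carrier and single-agent controls cover independent toxicity, while CellTiter-Glo at 72 hours is a reasonable way to detect a twofold shift. Washing before carboplatin could allow ATR to recover, although a lipidated inhibitor may well persist in cell membranes.

The weaker assumption is that the parent liposomes' dose transfers to the coated ones. A 100-residue polyglutamate weighs roughly 15 kDa, so the stated ratio corresponds to roughly 0.7 chains per hundred lipids. With efficient coupling, that means several hundred chains per vesicle, roughly 7 nm apart. These long, charged, end-anchored chains could form a hydrated brush that hinders contact with cells. Polyglutamate can promote tumour cell binding as an adsorbed layer, but a grafted brush need not behave the same way, and even bound particles may remain at the surface instead of delivering their cargo.

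This matters because 1 µg/mL is the lowest fully active parent dose, leaving no margin for poorer delivery during a four-hour exposure. Size, zeta potential and drug content could all look satisfactory while the cells receive too little inhibitor. None of the planned controls would distinguish that failure from an inhibitor that does not sensitise to carboplatin.

A false negative is therefore a credible risk, although the size of the coating effect is uncertain, and two additions are warranted. First, run the uncoated parent liposomes alongside at matched drug dose. Second, titrate the coated formulation and use a dose that suppresses carboplatin-induced CHK1 Ser345 phosphorylation after the wash, checked at roughly 24 hours. Less than twofold sensitisation should end the programme only if it occurs with both formulations despite confirmed ATR inhibition.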